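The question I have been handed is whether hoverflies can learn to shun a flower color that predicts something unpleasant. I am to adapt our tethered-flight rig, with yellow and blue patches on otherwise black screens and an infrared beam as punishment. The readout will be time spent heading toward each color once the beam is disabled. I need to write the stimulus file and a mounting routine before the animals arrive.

A negative answer would mean little if I only put the patches on the horizon. Fruit flies conditioned on black show next to no color memory there, yet remember best with patterns some 20° higher. They steer clear of the heat even with low bars, and their untrained discrimination varies little, if at all, with height. I could pass both checks and still wrongly dismiss my hoverflies.

Whether height changes attention during training or the later use of a memory, I need the same comparison, especially with a new animal and screens. The file will offer identical patches, 40° across and 20° tall, centered at either 0° or +20°. I will alternate animals between them and compare preferences with the beam disabled.

Placement on the eye is part of the effect, so mounting will include zeroing head pitch against an eyepiece scale, with the clamp angled as in flight.

If both heights yield nothing, separate groups will cover −20° to +30° at 10° intervals. I am reserving the first batch for choosing the height and the second for confirming it.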